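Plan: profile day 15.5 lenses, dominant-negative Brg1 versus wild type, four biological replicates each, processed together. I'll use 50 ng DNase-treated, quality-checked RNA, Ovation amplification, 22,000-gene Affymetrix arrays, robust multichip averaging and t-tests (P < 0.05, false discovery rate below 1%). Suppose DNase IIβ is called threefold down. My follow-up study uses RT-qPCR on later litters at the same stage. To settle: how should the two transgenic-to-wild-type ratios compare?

I'll follow a DNase IIβ transcript from its fibre cell to the readout. At day 15.5 it sits in a cell that is preparing to dismantle its nucleus, and its abundance is changing with development. Could a later litter catch it at a different point? Half a day might shift its level appreciably, but wild-type littermates shift too. To erase a threefold difference, the transgenic lenses would have to catch up almost completely within that window, which seems unlikely with matched staging.

Next the embryo is removed, cooled and dissected. The transcript waits for some minutes inside an intact capsule, in a tissue accustomed to little oxygen and now metabolising slowly. It is not an immediate stress-response message, and I see no reason for it to decay much faster in one genotype. Once the lens is frozen or lysed, its abundance is fixed. With both groups handled together and the RNA checked, it should still represent the state I wanted to measure.

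Then it is copied and hybridised. Ovation may favour or disfavour its sequence, but does so in both genotypes, so that largely cancels. On the array, background hybridisation and robust multichip averaging tend to compress differences, especially for weak signals, whereas qPCR has a wider linear range. Choosing a significant hit can exaggerate its size in the other direction, but I would expect that to be modest for a threefold change in a well-expressed lens gene.

So I expect the two ratios to agree in direction and approximate size. The array gives about 0.33, and RT-qPCR with stable reference genes should give that or somewhat lower, as a rough estimate 0.15 to 0.4. I would count a somewhat larger drop by qPCR as confirmation, and I see no reason to change the plan.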